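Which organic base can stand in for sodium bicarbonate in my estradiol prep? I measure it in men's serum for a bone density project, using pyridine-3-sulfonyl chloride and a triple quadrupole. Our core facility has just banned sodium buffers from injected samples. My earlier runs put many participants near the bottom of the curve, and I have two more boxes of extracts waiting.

Most people would grab DMAP (4-dimethylaminopyridine), but expect it to cost you over half your product, or around a third with dansyl chloride. Your low samples could become unquantifiable. It is fine with the activated aryl fluoride MPDNP-F, but the right base depends on the reagent.

For yours, dissolve quinuclidine free base in acetonitrile and add it with the sulfonyl chloride to the dry extract. You should get about what bicarbonate gave. Independent confirmation is scarce, so try both on identical spikes, desalt them equally, and compare uncorrected peak areas.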